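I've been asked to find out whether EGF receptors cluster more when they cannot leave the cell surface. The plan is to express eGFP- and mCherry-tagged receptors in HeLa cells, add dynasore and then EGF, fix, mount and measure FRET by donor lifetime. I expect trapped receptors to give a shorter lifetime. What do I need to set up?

Normally I'd read any drop from the untreated donor-only lifetime as FRET, but that assumes the treatment adds no light. In fixed, mounted rat MTLn3E cells with eGFP and TagRFP, dynasore adds green and red fluorescence and leaves about a third of the apparent lifetime. My cells and acceptor differ, so I'd have to check before using it.

I'll block uptake with dominant-negative dynamin instead. Any drug I add later goes first into cell-free, untransfected and donor-only wells, alongside vehicle. I'll record lifetime and intensity in both channels before fixing and after mounting, and reject anything that adds light or shortens the donor lifetime.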